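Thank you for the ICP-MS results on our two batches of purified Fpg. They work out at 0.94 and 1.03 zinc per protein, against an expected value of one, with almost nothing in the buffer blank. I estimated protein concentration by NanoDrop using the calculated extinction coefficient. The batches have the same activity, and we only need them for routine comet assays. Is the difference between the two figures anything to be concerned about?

No, the difference is nothing to be concerned about. Both figures are what you would expect for Fpg with its single zinc finger fully occupied, and you can use either batch.

The two values differ by about 9%, and each is within 6% of one. Protein concentration from a NanoDrop reading and a calculated extinction coefficient is commonly uncertain by 5 to 10%, and dilution and the ICP-MS measurement add a few percent more. That is enough to account for the gap. The clean blank shows that the buffer is not supplying the zinc, and the matching activity is the most relevant evidence for your purpose. I would not repeat the analysis or add zinc.

For the comet assays, use the same working dilution for both batches. If you haven't established one yet, titrate on cells with a known oxidative treatment, such as potassium bromate, and choose a dilution on the plateau that adds little damage in untreated cells. Store the enzyme in single-use aliquots at minus 80 °C, since repeated thawing is much more likely to affect your results than this difference in zinc.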